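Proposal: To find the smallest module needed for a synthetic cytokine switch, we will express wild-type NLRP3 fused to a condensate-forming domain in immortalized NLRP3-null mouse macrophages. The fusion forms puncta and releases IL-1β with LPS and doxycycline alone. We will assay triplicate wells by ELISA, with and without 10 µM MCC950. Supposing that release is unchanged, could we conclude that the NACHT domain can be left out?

Review: This inference uses a drug that stabilizes a resting shape on a protein that you have artificially packed together. Such a drug depends on the resting shape being available. If packing disfavours it, inhibition can fail while the targeted domain goes on working.

MCC950 holds NACHT closed, and your condensate probably loosens that closed state. Unchanged release could therefore persuade you to delete a domain that the switch needs.

In these cells, clustering that removes the need for a trigger can make wild-type NLRP3 resistant to MCC950, even with drug present before expression. Other NLRP3 inhibitors still work, so resistance is no evidence of a bypass. Please add CY-09 at 1.5–6 µM and oridonin at 0.5–2.5 µM, 30 minutes before LPS and doxycycline, and collect about 11 hours later. Interpret only doses that spare a trimerized pyrin domain, which signals without NACHT. Also disable ATP binding in the fusion with a Walker A mutation. If the inhibitors and the mutation both suppress release, keep the domain.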